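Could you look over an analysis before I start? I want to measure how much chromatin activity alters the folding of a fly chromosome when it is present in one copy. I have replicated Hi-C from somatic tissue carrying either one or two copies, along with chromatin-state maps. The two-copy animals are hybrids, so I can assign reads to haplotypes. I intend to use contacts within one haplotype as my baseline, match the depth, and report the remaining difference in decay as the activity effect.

Your baseline needs changing. Fly homologs pair, and selecting one haplotype's reads gives you a chromosome that still folded beside its partner. Removing inter-homolog reads should steepen the curve, because their share grows with distance. Physically removing the partner flattens it in simulations, even at fixed chromatin states, probably because a single fibre is more flexible. Your plan would count that refolding as activity.

1. Measure the total shift using unphased data. Downsample raw cis counts to equal coverage per region, and balance each chromosome separately, excluding the first two diagonals.

2. Take the median at each separation and fit log P = a + b log s where it is linear. Try 50–375 kb with 25 kb bins. Compare the one-copy minus two-copy difference with variation among paired regions, across replicates and normalizations.

3. Build the pairing control, which is the essential addition. Use self-avoiding, semiflexible chains of 10 kb beads labelled by state. Begin with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and a density of 0.009 bp/nm³.

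4. For the paired run, start homologs together. Tether about 100% of active, 75% of Polycomb and 50% of other beads, unless you have your own estimates.

5. For the unpaired run, start them apart without tethers. Change nothing else, and rerun the dynamics so they can refold.

6. Collect a few hundred trajectories per condition, count contacts within 160 nm, and fit as above. Unpaired minus paired slope estimates the pairing effect.

7. Separate measured and simulated curves by state. Active chromatin decays slowly even when paired, whereas simulated unpairing moves all states similarly. A shift that extends to inactive chromatin is therefore consistent with lost pairing.

Treat any excess over the simulated shift as a possible activity effect. The split is approximate, since it relies on one whole-chromosome model in which flexibility was inferred.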